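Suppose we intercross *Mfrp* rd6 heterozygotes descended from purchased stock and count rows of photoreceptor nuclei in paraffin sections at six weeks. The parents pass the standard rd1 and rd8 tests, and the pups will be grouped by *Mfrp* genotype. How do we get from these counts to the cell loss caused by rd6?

Counts reflect everything inherited, and purchased rd6 stock can carry *Pde6b* rd10, which rd1 testing misses. Two carriers each transmit it half the time, so ½ × ½ = ¼ of pups are homozygous on average. Those rd6 pups have essentially no outer nuclear layer by six weeks. If the others average R rows, the expected rd6 mean becomes ¾R + ¼(0) = ¾R, overstating the loss.

Therefore, Sanger sequence *Pde6b* exon 13 in the parents, reading c.1678C>T on the coding strand. Breed only C/C mice, and compare their pups' counts.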